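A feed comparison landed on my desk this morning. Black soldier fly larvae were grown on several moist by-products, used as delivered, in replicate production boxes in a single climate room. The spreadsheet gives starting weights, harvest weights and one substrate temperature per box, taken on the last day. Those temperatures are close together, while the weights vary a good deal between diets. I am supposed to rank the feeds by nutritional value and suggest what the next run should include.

That temperature column tells me only about the last day. Some bulk substrates heat early, probably through microbial activity, and others warm late as the larvae grow. They can differ by over 20 °C in between and still finish level. For now I can rank yield under these conditions, but I must write that earlier temperatures are unknown and that either heat or nutrition could explain the order.

Above all, the next run needs a full temperature history.

1. I will record core temperature and pH in every box at least daily, beginning at setup. I will also probe the edges and note where the larvae sit, since they may leave a hot centre.
2. I will weigh a sample from each box daily and calculate percent growth per day as 100 × ln(later weight / earlier weight) / days elapsed.
3. I will plot temperature, pH and growth together, compare the height, timing and length of the temperature peaks, and test the diet-by-time interaction with boxes as the repeatedly measured units.
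4. I will look for slower growth during or after heating and count survivors. Published lethal limits of about 37–44 °C refer to ambient temperature and are not core limits, so I will total the time above several thresholds.
5. If the histories differ, I will describe performance as the effect of each feed together with the conditions it generated. A covariate cannot reliably untangle them if only one diet gets hot.
6. To test heat itself, I will rear each diet with and without cooling at the same ration, moisture and density, confirming that the cooled curves match. A narrower weight gap would implicate heat.

I should not guess a correction meanwhile. How much weight overheating costs has not been established, mild warmth might flatter a feed, and a hot feed could also be hard to digest.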